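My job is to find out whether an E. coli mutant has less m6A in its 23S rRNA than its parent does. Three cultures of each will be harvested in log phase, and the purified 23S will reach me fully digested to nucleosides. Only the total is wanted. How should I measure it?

I'll be inferring loss from a reduced signal, which is risky if the detector sees a modification at some positions only. Nanopore analysis can do that, normally calling A2030 while missing A1618. The cause is unknown and labs disagree, so with that method I'd have to check each site in wild type.

But such a bias needs the positions to be distinguishable. In a complete digest, m6A from either site is the same free molecule.

Ordinary nucleoside LC-MS will do. I'll quantify m6A against a standard curve, normalise to an unmodified nucleoside, and compare strains. Losing either site should roughly halve the total.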